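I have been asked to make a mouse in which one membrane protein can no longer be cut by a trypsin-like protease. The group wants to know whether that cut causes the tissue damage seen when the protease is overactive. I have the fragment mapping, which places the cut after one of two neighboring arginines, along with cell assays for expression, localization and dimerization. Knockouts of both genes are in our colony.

My instinct is to remove both arginines, but that may add little protection and leave me with a nearly null animal. I will change just the P1 arginine, immediately before the cut, to glutamine, and revisit its neighbor only if tissue blots show substantial cleavage. Clean cell assays will not prove function. I need otherwise normal homozygotes beside wild types and both knockouts, scored for survival, histology and tissue function. If they resemble the substrate knockout, I cannot test rescue with them. This default comes from one protein, so that comparison is my check.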